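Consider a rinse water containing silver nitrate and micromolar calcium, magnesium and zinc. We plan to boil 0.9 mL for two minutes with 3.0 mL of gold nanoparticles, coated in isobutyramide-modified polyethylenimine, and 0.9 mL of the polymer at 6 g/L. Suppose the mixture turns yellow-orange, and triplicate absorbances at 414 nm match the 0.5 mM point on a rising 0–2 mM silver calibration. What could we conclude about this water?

I read this as an assay in which the amine-rich polymer reduces silver ions on heating, with the gold particles acting as seeds. Metallic silver gives a plasmon band near 414 nm, which fits the yellow-orange colour. A calibration like this is normally made with a soluble silver salt in clean water, so it relies on the silver being available for reduction and on little else consuming the polymer or contributing colour. A dilute silver nitrate rinse looks very close to that material.

Could the other metals be counted as silver? Calcium, magnesium and zinc are far too difficult to reduce for an amine polymer in boiling water to deposit them as metals, and their ions and amine complexes are colourless. Zinc does bind polyethylenimine, so I should compare amounts. The added polymer is 5.4 mg, roughly 50 micromoles of nitrogen-bearing repeat units, although only some remain as amines. The sample supplies about 0.45 micromoles of silver, while even 10 micromolar zinc would supply only 0.009 micromoles. That is too little to occupy a meaningful share of the sites.

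I also consider scattering, because divalent ions can aggregate gold and this kind of polymer can cloud when hot. Micromolar salts are unlikely to destabilise polymer-coated particles, and aggregated gold would turn purple or blue. Thermal clouding is reversible and shared by standards treated in the same way. Nothing described suggests enough chloride or strong complexing agent to withhold silver either.

I would conclude that the water contains about 0.5 mM dissolved silver, or roughly 54 mg/L as silver, equivalent to 85 mg/L of silver nitrate. With the standards added as the same 0.9 mL portions, no further dilution correction is needed. The calcium, magnesium and zinc should not materially affect that reading.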